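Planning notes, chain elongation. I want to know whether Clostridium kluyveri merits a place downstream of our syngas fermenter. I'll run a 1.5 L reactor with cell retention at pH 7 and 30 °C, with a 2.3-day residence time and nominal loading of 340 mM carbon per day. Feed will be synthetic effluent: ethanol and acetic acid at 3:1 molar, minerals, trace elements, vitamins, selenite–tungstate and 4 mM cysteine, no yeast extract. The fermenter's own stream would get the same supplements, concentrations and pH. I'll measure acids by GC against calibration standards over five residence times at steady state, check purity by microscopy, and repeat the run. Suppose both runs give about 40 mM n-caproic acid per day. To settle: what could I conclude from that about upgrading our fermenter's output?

The carbon balance comes first. Producing 40 mM caproic acid per day accounts for 240 of the 340 mM carbon supplied, or about 70%. A 2.3-day residence time implies a feed of roughly 290 mM ethanol and 100 mM acetic acid, and an outlet of about 92 mM caproate. These figures are compatible with chain elongation. Product toxicity deserves a check at that concentration, but at pH 7 less than 1% is undissociated, roughly 0.7 mM, and sustained production in two runs would itself show that the culture tolerates it.

The main question is whether synthetic feed flatters the organism, since real effluent also carries cell debris, proteins and minor products such as 2,3-butanediol. To change the decision, these would have to inhibit growth substantially or divert much of the substrate. That is unlikely in the spent medium of an anaerobic acetogen, whose main products are the very ethanol and acetate being tested. The minor products are generally mild at their usual concentrations, and lysed cells tend to supply nutrients. The synthetic feed has no yeast extract to give it a hidden advantage, and the real stream would have the same supplements, substrate concentrations and pH. Dissolved carbon monoxide could inhibit hydrogenases, but it is poorly soluble and little would carry over in the liquid. Debris may foul the retention filter, which is a routine clarification matter.

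The result would therefore support giving C. kluyveri a place downstream. Supplemented and adjusted as planned, the fermenter's output should yield about the same 40 mM per day, or 4.6 g per litre per day, with roughly 70% of the feed carbon recovered as caproate and no need for yeast extract. This conclusion applies to the tested loading, 3:1 ratio and pH 7. A run on filtered real effluent is the natural next step and is likely to confirm it.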